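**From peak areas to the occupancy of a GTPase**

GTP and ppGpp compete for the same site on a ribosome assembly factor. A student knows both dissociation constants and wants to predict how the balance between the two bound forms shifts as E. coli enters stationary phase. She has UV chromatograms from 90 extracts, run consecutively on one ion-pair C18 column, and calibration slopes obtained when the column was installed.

Relative occupancy equals ([ppGpp]/[GTP]) × Kd(GTP)/Kd(ppGpp). Each extract probably deposits phosphate-binding divalent metals, and after 30–50 injections of a roughly 250-injection lifetime, ppGpp can split while GTP looks acceptable. If integration captures a fraction f, calculated relative occupancy is f times the truth. Since f is unknown and changing, the initial calibration cannot correct it.

She should therefore rerun the extracts, washing a pH-tolerant column every 20–25 injections with 50 mM EDTA, pH 8.0, between 5% acetonitrile rinses, and confirming restoration with standard ppGpp. Should spiked extracts still fail, ppGpp and pppGpp need separate anion-exchange measurement.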